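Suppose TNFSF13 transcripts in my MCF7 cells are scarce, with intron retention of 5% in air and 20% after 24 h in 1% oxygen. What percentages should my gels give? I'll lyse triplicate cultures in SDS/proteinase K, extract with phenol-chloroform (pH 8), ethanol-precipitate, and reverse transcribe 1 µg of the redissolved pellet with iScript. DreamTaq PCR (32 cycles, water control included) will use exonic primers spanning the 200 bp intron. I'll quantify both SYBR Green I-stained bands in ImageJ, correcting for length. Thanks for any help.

Phenol-chloroform at pH 8 recovers genomic DNA along with RNA, and you have no DNase step. That DNA gives the same product as intron-retaining cDNA, and your water control cannot reveal it.

With scarce transcripts, this matters greatly. As a rough illustration, three gene copies per cell supply six template strands. Against five cDNA molecules per cell, your 5% and 20% would read as about 57% and 64%. The actual values depend on abundance and recovery, but expect both to be heavily inflated and the hypoxic difference compressed.

Treat with DNase, requantify the RNA, and confirm that controls without reverse transcriptase are blank. Your gels should then approach 5% and 20%.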